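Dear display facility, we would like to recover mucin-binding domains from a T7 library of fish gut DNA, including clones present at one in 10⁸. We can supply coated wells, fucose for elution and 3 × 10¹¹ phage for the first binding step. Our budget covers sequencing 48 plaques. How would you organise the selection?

Dear colleagues, the usual concern is losing rare clones from the input, but yours holds about 3,000 copies of each, which is ample.

What needs deciding is when to look, because you will take one small sample from a gradual process. If that moment is copied from faster systems, slow successes get scored as blanks. Sulfonamide-resistant E. coli mutants, for example, grow so slowly under the drug that plates read at the usual two days suggest no resistance. Picking your plaques after the customary three or four rounds would similarly suggest no rare binders.

Although T7 carries several copies of each domain and you will elute with sugar, net enrichment may be only about 15-fold per round. That is a rough working figure, and at that rate your rarest clones need six or more rounds to reach 10%. We propose eight, archiving each and alternating 3% BSA with 5% skim milk every two rounds to discourage blocker binders. We would screen late rounds by PCR and spend your sequencing on recurring insert sizes.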